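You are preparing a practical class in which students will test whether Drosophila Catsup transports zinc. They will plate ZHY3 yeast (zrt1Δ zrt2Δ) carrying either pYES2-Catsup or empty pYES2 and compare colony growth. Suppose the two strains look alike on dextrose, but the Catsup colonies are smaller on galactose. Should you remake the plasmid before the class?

A working plasmid causes this symptom. Catsup releases organellar zinc, and the excess in the cytosol slows even this uptake-deficient host. Scoring for improved growth therefore misses its activity.

Spot tenfold dilutions of both strains on galactose/raffinose agar with no supplement, with 20 µM TPEN (a cell-permeable chelator), and with 3 mM ZnCl₂. Incubate at 30 °C with a dextrose control. Confirm that TPEN improves the Catsup spots themselves, since weaker control spots can mimic rescue. Keep the plasmid, and have students record TPEN rescue plus selective zinc sensitivity as consistent with zinc transport into the cytosol.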